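A hasty reader takes high phenylalanine in an unbuffered leaf extract to mean equally high phenylalanine in the leaf. But mild acidity converts its precursor, arogenate, during extraction. More generally, a liquid chosen to dissolve molecules can also change them.

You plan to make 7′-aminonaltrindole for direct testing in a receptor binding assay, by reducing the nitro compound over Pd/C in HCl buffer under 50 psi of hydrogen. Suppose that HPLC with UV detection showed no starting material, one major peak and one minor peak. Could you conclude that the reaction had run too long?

Here too, a molecule with several reactive groups sits in a supposedly passive medium.

| Role | Leaf extract | Reduction |
|---|---|---|
| Susceptible compound | Arogenate | Phenolic morphinan |
| Overlooked participant | Acidity | HCl |
| Tempting explanation | Plant metabolism | Over-reduction |

You could therefore blame the timing wrongly and leave the real source in place. The analogy cannot predict the product, but this reaction is known to be capable of giving a monochlorinated amine, probably substituted on the phenol ring. Its mechanism and extent are unestablished.

Identify the minor peak by positive-ion LC-MS. Relative to the target at 430.21, ether opening adds 2 Da, whereas chlorination adds 34, giving 464.17 and 466.17 at roughly 3:1. If you find that pair, purify before assaying, and make the next batch from the free base in acetic acid.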